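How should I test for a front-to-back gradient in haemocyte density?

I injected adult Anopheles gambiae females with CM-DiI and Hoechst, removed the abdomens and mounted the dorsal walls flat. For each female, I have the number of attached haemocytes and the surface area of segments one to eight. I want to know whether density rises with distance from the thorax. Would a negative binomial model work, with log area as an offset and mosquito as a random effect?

Best answer: The model is reasonable, but your first-segment counts need replacing before you fit it. Removing the abdomen tears flight muscle. The torn fibres absorb CM-DiI, and their glow conceals neighbouring haemocytes. This lowers the count at the front, while segment eight is largely unaffected, so the preparation alone could produce your gradient.

Collect new counts from whole mosquitoes:

1. Inject about 75 µM CM-DiI with 0.75 mM Hoechst 33342 in PBS through a small puncture away from the areas you will score.
2. Keep the females alive for 20 minutes at 27°C, then anaesthetise them with cold.
3. Secure each uncut animal back upwards, with its wings aside and no pressure on its thorax.
4. Count promptly through the dorsal cuticle, using fixed segment boundaries.

Dissection remains reasonable farther back, but score all eight segments intact so that preparation does not vary with position. Dark cuticle and depth can still conceal cells, so check visibility along the body. There is no established multiplier to repair your old values. To gauge their shortfall, dissect the new females afterwards and subtract each recount from its intact count.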